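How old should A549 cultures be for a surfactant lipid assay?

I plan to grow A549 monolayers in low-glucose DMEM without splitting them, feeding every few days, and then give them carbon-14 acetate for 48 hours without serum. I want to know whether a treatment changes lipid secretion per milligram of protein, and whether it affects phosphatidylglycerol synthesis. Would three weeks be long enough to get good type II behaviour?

Your counts come from cells building acetate into lipid and exporting it, and both activities change as a dish ages. Under these conditions, secretion per unit protein peaks around day 7. Phosphatidylglycerol synthesis drops steeply after day 10 and is almost gone by day 25. Older monolayers look mature, with stored sterol esters and a rebound in surfactant protein A, but expect a third or more of the cells to be dead or dying by day 15. Three weeks is therefore too long.

1. Seed 200,000 cells per 90 mm dish in your DMEM with 10% serum, and feed every two to four days.
2. On day 5, change to serum-free medium containing 0.5 µCi/mL carbon-14 acetate.
3. Collect medium and cells 48 hours later. Divide the medium's lipid counts by cell protein, and measure labelled phosphatidylglycerol in the cells.
4. Stain an unlabelled parallel well with annexin V and propidium iodide, since dying cells can shed membrane lipid.

Take secretion on day 7, and phosphatidylglycerol synthesis between days 4 and 7.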